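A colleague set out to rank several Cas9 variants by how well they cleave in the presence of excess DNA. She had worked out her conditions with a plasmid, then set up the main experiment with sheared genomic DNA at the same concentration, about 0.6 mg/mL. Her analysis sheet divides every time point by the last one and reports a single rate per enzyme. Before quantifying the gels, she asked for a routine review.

The dose should not have been carried over. Sheared genomic DNA can be a much stronger inhibitor than an equal mass of plasmid, for reasons that remain unclear. In wild-type reactions, the extra inhibition appears mainly as lost product, while the fast rate changes little. Dividing by the last point would therefore make a badly inhibited reaction look healthy. PAM-relaxed variants may yield nothing detectable, leaving her to rank noise.

She should repeat the pilot for each competitor, using 0, 0.01, 0.05, 0.2 and 0.6 mg/mL, and choose a level at which every variant cuts measurably. Enzyme goes in last, and sampling should span seconds to roughly two hours. A blank series calls for less competitor before longer incubation.

The sheet should keep Y as the fraction of all target cleaved and fit Y = A_fast(1 − exp(−k_fast·t)) + A_slow(1 − exp(−k_slow·t)), dropping the second term if it is poorly defined. Amplitudes must float and be reported. A second guide would test the ranking, and reduced target binding in a gel shift with inactive Cas9 would support sequestration.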